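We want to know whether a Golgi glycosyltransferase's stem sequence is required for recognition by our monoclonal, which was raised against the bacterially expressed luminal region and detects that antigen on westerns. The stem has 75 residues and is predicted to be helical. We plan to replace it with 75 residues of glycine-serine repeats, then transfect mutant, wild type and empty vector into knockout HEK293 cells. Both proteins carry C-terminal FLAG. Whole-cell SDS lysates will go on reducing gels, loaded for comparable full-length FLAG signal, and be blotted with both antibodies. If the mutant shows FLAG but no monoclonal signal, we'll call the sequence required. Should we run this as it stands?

What could remove the monoclonal signal while sparing FLAG, other than losing the sequence it needs? I'll start with the replacement, because glycine-serine repeats in the Golgi lumen are potential substrates. Serines next to glycines can receive xylose and sometimes glycosaminoglycan chains, which could shift or smear part of the mutant protein. However, you are matching full-length FLAG signal, so material lost to a smear won't count toward loading. Sugars on the linker are also unlikely to hide a separate epitope on a denatured chain.

The swap could disturb folding, Golgi retention or cleavage of the stem, too. Those would matter for cell staining or an activity assay, but whole-cell SDS extraction recovers protein regardless of compartment, and reducing gels largely erase folding differences. Shedding or degradation would lower the yield, which your loading accounts for. Since FLAG is C-terminal, a band of the right size also shows that the luminal region is present.

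Next, the antibody was raised against bacterial protein, so native glycans in HEK293 cells might cover its epitope. In that case your wild-type lane would be negative as well, and you would see that the comparison was uninformative. The knockout background removes endogenous signal, while empty vector identifies unrelated bands. An epitope spanning the stem boundary would also be lost, but that still fits your claim, since you are calling the sequence required without saying it contains the whole epitope.

Yes, run it as it stands. If wild type reacts and the mutant doesn't at comparable full-length FLAG signal, I'd be quite confident that the stem sequence is required for recognition on westerns.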